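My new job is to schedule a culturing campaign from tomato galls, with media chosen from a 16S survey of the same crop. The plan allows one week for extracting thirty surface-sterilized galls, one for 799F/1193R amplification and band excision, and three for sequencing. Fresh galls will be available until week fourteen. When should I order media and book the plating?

Week six looks natural, but it assumes that one attempt will reveal a small population against a huge, similar background. Where the two are counted together, the background can consume nearly the whole effort, and I only find out at the readout.

For me, that means tomato organelle rRNA genes filling the libraries. I'd see only the commonest bacteria and buy media for those. The gel won't warn me, as chloroplast product runs alongside bacterial product. Other labs' experience is split, too: these V5–V7 primers plus excision can leave hardly any host in poplar and olive, but upwards of 90% in tomato galls.

So I'll sequence a small pilot first, with reads due in week five, and look up our cultivar's organelle sequences while waiting. If host reads are high, I'll order blocking oligos with 3′ C3 spacers against the rRNA genes of whichever organelles turn up, for use in the first PCR. Targeting both can lift the bacterial share around twentyfold, though most reads will probably still be tomato. I'll test three extracts with and without blockers by week nine, finish the survey by thirteen, and provisionally book plating for fourteen. That leaves no slack, so I'll request fast turnaround on the pilot now.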